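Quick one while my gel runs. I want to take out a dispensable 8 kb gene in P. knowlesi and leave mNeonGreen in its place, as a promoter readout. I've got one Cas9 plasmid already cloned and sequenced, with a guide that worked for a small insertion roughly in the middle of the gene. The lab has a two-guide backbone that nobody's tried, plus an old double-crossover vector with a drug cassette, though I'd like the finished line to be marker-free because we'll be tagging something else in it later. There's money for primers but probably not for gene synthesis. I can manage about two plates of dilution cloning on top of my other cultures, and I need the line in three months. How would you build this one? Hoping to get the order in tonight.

I'd use your proven guide with a marker-free PCR donor and arms of at least 800 bp. Cutting 4 kb from each arm is workable because Plasmodium lacks classical end joining, so cut parasites generally repair from the donor or die. Don't shorten the arms, as length matters much more at this distance. Plan on roughly half the survivors being edited, though your locus may differ.

1. Order primers for the arms, one ending just before the start codon and one beginning after the stop, and fuse them to mNeonGreen with its own start and stop. This keeps the native promoter and 3' UTR and removes the guide site. Add nested assembly primers, genotyping primers outside both arms and an internal wild-type pair.
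2. Assemble by overlap PCR with 25 to 30 bp overlaps, adding one arm at a time. Sequence the product and pool enough reactions for two transfections.
3. Transfect purified late schizonts in duplicate, using about 10 µg of Cas9 plasmid and 20 µg of donor each. Assuming the usual hDHFR/yFCU backbone, apply 100 nM pyrimethamine from 24 hours for five days.
4. Check both junctions and the wild-type locus when parasites return, usually in two to three weeks, and freeze a stock. Then estimate the edited fraction by fluorescence or qPCR, since a weak promoter may leave correct parasites dim.
5. If roughly 10% or more are edited, clear the plasmid with 1 µM 5-fluorocytosine for a week, then plate at 0.3 to 0.5 parasites per well. Screen 8 to 12 clones if about half are edited, or 30 at 10%, for both junctions and loss of the gene.
6. Sequence across the locus in two or three clones and confirm pyrimethamine sensitivity, so you can reuse the selection for tagging.

That should take eight to ten weeks. If editing is poor or nothing is back by week four, try longer arms, then guides cutting just inside each end. The two-guide backbone suits this, provided you sequence it first. If edited parasites are rare but bright, sorting is quicker. I'd keep the double-crossover vector as a last resort, because it's slower and leaves a marker to remove.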